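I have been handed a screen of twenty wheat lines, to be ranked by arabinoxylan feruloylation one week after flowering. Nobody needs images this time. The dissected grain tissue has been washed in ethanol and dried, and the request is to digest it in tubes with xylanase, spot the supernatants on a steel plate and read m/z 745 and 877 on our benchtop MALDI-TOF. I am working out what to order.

In TOF spectra of such digests, acetylated oligomers at 743 and 875 have M+2 isotopes that merge with my feruloylated targets. Wheat this young is so heavily acetylated that those isotopes can outweigh the real signal, whether from a spot or a section. With xylanase alone, I could end up ranking acetylation.

I will therefore order acetylxylan esterase, check that it leaves a feruloylated standard intact, and add it to every xylanase digest. Alkali would strip ferulate too. Ranking can start when 743 and 875 are gone and the targets remain.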